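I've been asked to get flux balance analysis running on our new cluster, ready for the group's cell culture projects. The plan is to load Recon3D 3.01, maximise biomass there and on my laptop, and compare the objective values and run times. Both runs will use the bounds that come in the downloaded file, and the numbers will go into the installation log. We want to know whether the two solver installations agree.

Does the model need editing first? I remember that this release has a triglyceride sink that acts as a source by default. That matters when someone claims to predict growth in lipid-free medium. With sinks and demands closed, the model cannot make Rtotal, Rtotal2 or Rtotal3, and biomass goes to zero. For such a prediction I would close the sinks, pool real acyl-CoAs into Rtotal-CoA and connect the three forms.

These runs, though, use the downloaded bounds and stand for no defined medium. I am only asking whether two machines solve the same linear program to the same optimum. The origin of the triglyceride has no bearing on that, so the default source is fine.

I'll copy the same file to both machines, match the solver tolerances, and record the status, objective and time. Individual fluxes may differ because the optimum need not be unique, so I'll compare objectives. If they agree within tolerance, I'll sign off the installation with the model unchanged. If they don't, I'll go through the solver versions and import settings.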